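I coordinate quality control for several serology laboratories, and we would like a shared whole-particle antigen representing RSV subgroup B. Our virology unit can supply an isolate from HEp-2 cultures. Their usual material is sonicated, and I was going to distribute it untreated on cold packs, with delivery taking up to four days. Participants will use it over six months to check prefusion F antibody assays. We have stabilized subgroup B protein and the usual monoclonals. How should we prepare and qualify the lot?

Change the harvest and stabilize the antigen before shipping. F refolds irreversibly even in cold, untreated virus. For Vero-grown A2, expect sonicated stocks to start low and prefusion F to be nearly absent after three refrigerated days. That guidance comes from one laboratory, and your isolate may last longer, so measure its behavior.

1. Confirm that AM22, which is prefusion-specific, and motavizumab, which binds both forms, detect your subgroup B standard. Build a sandwich ELISA with a capture antibody that blocks neither.

2. Titrate standard and samples together. For each detector, pick a linear-range absorbance and multiply the standard concentration producing it by the sample dilution factor producing it. The relative prefusion level is the AM22 estimate divided by the motavizumab estimate.

3. Have the unit compare harvest times by this ratio, starting around 60 hours. They should scrape and clarify cold, skip sonication and measure at once. Unfixed material is for that day only.

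4. Treat fresh portions with a formaldehyde series for 12–24 hours at room temperature, leaving one untreated. Extend it beyond both ends of the approximate A2 window of 0.016–0.18%. Expect continued decay at about 0.01% or below and loss of both signals at about 0.27% or above.

5. Select the middle of the range that keeps both a high ratio and total F, and apply it to a fresh harvest. State whether your percentages refer to formaldehyde or formalin.

6. Dialyze into 550 mM sodium chloride, since low salt may promote refolding, and store aliquots at −80 °C. Validate inactivation before distribution, because binding says nothing about infectivity.

7. Compare fresh, aged and fixed aliquots through a mock shipment and six months of storage. Losing AM22 binding alone indicates refolding, provided it still detects the standard. Losing both signals suggests overfixation, missing antigen or failed capture.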